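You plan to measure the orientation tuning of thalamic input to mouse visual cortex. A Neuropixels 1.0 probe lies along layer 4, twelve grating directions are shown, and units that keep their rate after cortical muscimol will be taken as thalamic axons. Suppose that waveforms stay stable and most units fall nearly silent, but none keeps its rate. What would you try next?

Model answer. Stable waveforms make probe drift unlikely. However, the selection assumes that an inhibitor spares everything except its target, and any coupled process it weakens will be mistaken for that target. The calcium binder BAPTA-AM, for instance, can stall general cellular recycling, exaggerating calcium's specific role in clearing mitochondria. Here thalamic axons may slow with the cortex, possibly through lost feedback, and so be discarded.

Muscimol can remove about 80% of their firing, though reports are mixed and this needs checking. I would search again for residual firing beside nearly silent neighbours. I would also average each candidate's multichannel waveform, seeking a second peak longer than 1 ms across more than 10 channels. For units passing both tests, I would measure tuning from the pre-drug trials, and confirm their origin by checking that thalamic tetrodotoxin ends their remaining activity.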